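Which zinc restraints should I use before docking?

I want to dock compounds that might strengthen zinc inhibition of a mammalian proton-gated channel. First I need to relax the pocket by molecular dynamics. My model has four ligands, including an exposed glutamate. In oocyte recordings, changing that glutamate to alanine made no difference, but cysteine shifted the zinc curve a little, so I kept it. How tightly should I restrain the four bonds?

Most people would fix all four bonds and see whether the pocket holds. It will hold because you forced it to, and you may then dock into a cavity that doesn't exist.

Leave the glutamate unassigned for now. Alanine shows that inhibition doesn't need its side chain. Cysteine cannot restore the case, because it may form a zinc contact that glutamate never made. Some sites do tolerate losing a ligand, so investigate before docking:

1. Look for alternative ligands across the channel's conformations, and mutate them to alanine.
2. Confirm adequate currents and surface expression. Record from submicromolar to millimolar zinc, including wild type and an essential-ligand mutant for background. Compare both the potency and the depth of high-affinity inhibition.
3. Seek a zinc-bound structure, and give it more weight than a modelled loop.
4. Simulate without zinc bonds first, remembering that stability alone won't establish coordination.

Experience across labs is mixed, so check your own channel by setting the candidates' structural distances to zinc against their mutant curves. Until those agree, keep several pocket models.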